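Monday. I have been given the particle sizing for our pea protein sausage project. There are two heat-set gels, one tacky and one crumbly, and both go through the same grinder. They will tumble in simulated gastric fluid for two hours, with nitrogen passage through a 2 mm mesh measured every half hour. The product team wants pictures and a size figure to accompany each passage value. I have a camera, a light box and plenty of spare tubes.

What will actually land on that mesh? The crumbly gel should arrive as loose bits, but the tacky one could arrive in wads that tumbling never breaks. If I thin the sample for a tidy picture, I will destroy those wads and predict too much passage. Pictures taken before digestion would miss them too.

So I need an extra tube per time point, poured gently into a broad dish and photographed straight away with nothing added. I will tilt the dish to find what moves as a unit, outline each unit without watershed splitting, and convert with d = 2√(area/π). My size figure will be the fraction of area in objects over 2 mm.

Only afterwards will I disperse that dish and shoot it again. If the area-weighted median drops by more than the replicate scatter, and by more than it does for the crumbly gel, I will suspect clumps. This pairing is unproven, so I will rehearse it once and see whether the mesh residue falls apart into undersized bits.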